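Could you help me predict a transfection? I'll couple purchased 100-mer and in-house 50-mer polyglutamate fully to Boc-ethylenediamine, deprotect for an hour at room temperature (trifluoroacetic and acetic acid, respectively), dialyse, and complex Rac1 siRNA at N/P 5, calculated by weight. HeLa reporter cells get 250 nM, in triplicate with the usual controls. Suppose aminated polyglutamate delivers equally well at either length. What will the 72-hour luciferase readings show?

The comparison is meant to isolate chain length, but the polymers also differ in source and in deprotection acid. The source is probably a minor matter if both are fully coupled and dialysed. The acid matters much more. Trifluoroacetic acid removes Boc groups within an hour at room temperature, whereas acetic acid, over four pKa units weaker, leaves them essentially intact under those conditions. The 100-mer will therefore become a polycation, while the 50-mer will retain neutral carbamate side chains and may precipitate during dialysis. Nearly complete deprotection would be needed for a fair comparison, and almost none is expected.

Calculating N/P by weight conceals this difference. A Boc-protected residue weighs about 271 g/mol and a deprotected trifluoroacetate salt about 285 g/mol, so the recovered masses could both look reasonable. Counterion uncertainty can shift the true ratio by tens of percent, but the larger error is counting protected nitrogens as available amines. That error affects only the 50-mer and cannot cancel. Its effective N/P will be near zero, leaving the siRNA essentially free, and naked siRNA enters HeLa cells too poorly to silence appreciably even at 250 nM. The usual transfection controls would not reveal the cause.

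Assuming the reporter carries the Rac1 target sequence, the 100-mer should lower luciferase at 72 hours, while the 50-mer wells should read close to untreated and scrambled controls. This will look like a length effect but will reflect failed deprotection. The 50-mer should be deprotected with trifluoroacetic acid too, with loss of the tert-butyl signal near 1.4 ppm confirmed by proton NMR. N/P should then be set from measured amine content and binding checked by gel retardation, after which the two lengths should give similar knockdown.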